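A slow process and a failed one look the same to anyone who stops watching too soon.

The dye FM4-64 reaches the vacuole, yeast's digestive compartment, in about half an hour in growing cells. For unknown reasons, it takes hours as growth stops, and longer in certain mutants. On the usual schedule, dye still travelling can be mistaken for broken-up vacuoles.

In cultured cerebellar neurons, suppressing the protein DPP6 changes resting conductance far more at two weeks than at one, probably as the cells mature. Early recordings make the treatment seem ineffective, even beside controls of equal age. In neither case does identical timing ensure a fair test.

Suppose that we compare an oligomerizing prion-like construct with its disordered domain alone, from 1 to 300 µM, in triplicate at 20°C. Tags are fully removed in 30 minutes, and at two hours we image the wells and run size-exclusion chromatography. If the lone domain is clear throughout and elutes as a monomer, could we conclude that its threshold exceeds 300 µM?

The weaker partner is being assessed once, possibly before it has had time to respond. It corresponds to the mutant yeast, and two hours to the week-old culture, so its threshold would come out too high.

Such domains can stay clear, and even monomeric, for about 10 hours, then form droplets at around 12, probably owing to slow nucleation. The threshold would be undetermined, and could lie within the tested range. To measure it:

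1. Add protease and seal at once, so that evaporation cannot concentrate the samples.
2. Hold at 20°C for at least 12 hours, and image both constructs at the same time.
3. Reimage at 24 hours, confirming that the objects are round droplets. Continue if the boundary is moving.
4. Report an apparent threshold between the highest clear and lowest droplet-containing concentrations, with time, temperature and buffer.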